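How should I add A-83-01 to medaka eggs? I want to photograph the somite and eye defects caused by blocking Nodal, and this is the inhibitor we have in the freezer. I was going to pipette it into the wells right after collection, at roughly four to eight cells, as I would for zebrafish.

Four to eight cells is before blastula, when Nodal inhibitor treatment can make medaka disintegrate. The evidence is thin, from one strain, and the cause is unsettled, so regard it as a risk with your compound. The workable medaka recipe uses 7.5 µM SB-505124 at stage 11, but that dose may not transfer. If earlier exposure matters, pilot it on a few eggs with solvent controls. Otherwise, wait for stage 11 (blastula), add a small dilution series alongside matched solvent, and choose a dose that leaves intact embryos with the defects at late segmentation.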